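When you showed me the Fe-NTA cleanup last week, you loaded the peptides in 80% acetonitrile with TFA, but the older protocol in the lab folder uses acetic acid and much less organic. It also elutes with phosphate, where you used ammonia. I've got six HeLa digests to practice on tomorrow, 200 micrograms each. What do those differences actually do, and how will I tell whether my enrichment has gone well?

Both recipes work, but I'd use the acetonitrile and TFA version tomorrow because it is usually more selective.

Iron binds carboxyl groups as well as phosphates. TFA brings the pH to about 2, where Asp and Glu are mostly neutral but phosphates keep some charge. Acetic acid sits nearer pH 3, so more acidic peptides come along. High acetonitrile further suppresses carboxyl ionization and reduces hydrophobic sticking.

Phosphate elutes by competing for the iron, which is gentle but requires desalting. Ammonia elutes by raising the pH and evaporates away, but prolonged exposure can damage phosphopeptides, so acidify promptly.

Dissolve each desalted digest in about 200 µL of 80% acetonitrile with 0.1% TFA and bind to equilibrated resin for 30 minutes. Wash three times in the same solvent and once in water, then elute twice with about 1% ammonia into enough 10% formic acid to bring the pH to 3 or so. Dry and redissolve in 0.1% formic acid. Keep a little input and all the flow-throughs, and try two samples before committing the other four.

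Judge the result by LC-MS, since the yield will be only a couple of micrograms or less. Inject a quarter to a half and search with variable phosphorylation on Ser, Thr and Tyr. A good enrichment gives over 80 to 90% phosphopeptides and several thousand identifications, often 10,000 on a recent instrument, with replicate counts within about 15%. Expect roughly 85 to 90% pSer, 10 to 15% pThr and 1% pTyr.

If you see many acidic unmodified peptides, check that the load was properly acidified and add a wash. If selectivity is good but counts are low, re-enrich the flow-through on fresh resin. A rich second harvest means too little resin or interference from leftover phosphate or EDTA, while a poor one points to incomplete elution or phosphorylation lost during lysis.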